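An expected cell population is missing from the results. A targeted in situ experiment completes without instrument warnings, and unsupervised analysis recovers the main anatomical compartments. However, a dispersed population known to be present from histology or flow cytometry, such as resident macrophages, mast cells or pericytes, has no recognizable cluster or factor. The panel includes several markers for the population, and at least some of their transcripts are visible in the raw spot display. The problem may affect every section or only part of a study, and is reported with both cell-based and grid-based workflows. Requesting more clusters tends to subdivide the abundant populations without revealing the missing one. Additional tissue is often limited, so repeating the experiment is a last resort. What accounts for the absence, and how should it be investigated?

Most often, the population has been detected but contributes too little variation to earn its own cluster. Small, scattered cells yield few transcripts, and these are mixed with those of abundant neighbors. Less often, processing removes the cells or the markers are poorly detected. The existing data can usually distinguish these causes.

1. Start with the raw spots. Overlay three or more specific markers on DAPI and look for different markers coinciding within about 10 µm, compared with unrelated genes of similar abundance. Convincing foci in plausible locations indicate an analysis problem. If there are only isolated spots, go to step 4.

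2. Test for dilution. If the foci reach the final matrix but fall into their neighbors' clusters, score the marker set directly or subcluster the relevant compartment using lineage genes. With a matched single-cell reference, RCTD can help resolve mixtures. For grids, try several widths. Smaller squares reduce mixing, but with ICA on a few hundred genes, cell-sized squares can split the markers into single-gene components, probably because counts are too sparse for them to covary. In that case, try about 40 µm, count the strongly loading genes per component, and stay above the width where single-gene components multiply. Look for the population in the component maps, since clusters may represent neighborhoods.

3. Follow 20 to 30 foci through the pipeline. Count and area thresholds often remove small cells, variable gene selection can drop their markers, and segmentation can miss them or merge them with neighbors. Relax the filters, retain all panel genes, or resegment with less nuclear expansion or with Baysor, according to where they disappear.

4. Check detection in each section. Compare each marker with the negative controls and inspect its decoding quality. Failure in some sections suggests RNA quality, focus or registration problems, while failure throughout suggests weak probes or low expression. Exclude failed markers, and repeat registration and decoding where possible.

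5. Check the expected numbers. Dissociation biases flow proportions, protein abundance may not track RNA, and a thin section may contain very few cells.

If clustering still fails, report marker-based calls as a supervised annotation, with thresholds checked against controls. If the spots remain ambiguous, immunostaining or a small RNAscope assay on one adjacent section costs little tissue. Some platforms also permit staining the assayed section, so keep the slides.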